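Gel selection is meant to recover DNA molecules that cut themselves, by collecting the shorter product. With salt carried into the sample, however, some intact strands fold compactly and travel to the same place. They are collected as catalysts, and the apparent activity is too high.

Blots for the cell-death protein gasdermin D have a related weakness. Infected cells can contain two fragments of almost equal size, only one matching the pore-forming form. Different antibodies recognise both, so a combined measurement overstates activation even when the antibodies agree.

In each case, the evidence for identity is something that two species have in common.

**Exercise.**

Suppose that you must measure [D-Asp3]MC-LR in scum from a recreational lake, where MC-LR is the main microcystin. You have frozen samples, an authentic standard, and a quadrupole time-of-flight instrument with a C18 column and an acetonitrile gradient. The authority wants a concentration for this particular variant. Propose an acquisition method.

**Solution.** Retention and precursor mass serve as the gel position, and either may be shared. MC-LR can occur with isomers of the analyte that lack an Adda backbone methyl and elute alongside it. Accurate precursor mass cannot distinguish isomers. The usual fragments, 135.1 and 213.1, resemble the two antibodies, since both respond to the unwanted species too. We should therefore suspect an overestimate, although its size in this scum is unknown.

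The gel remedies do not carry over. Heating undoes a fold but cannot relocate a methyl, and alignment with a standard proves little when peaks coincide.

Instead, fragment 981.5 and use ions that place the missing methyl. Quantify on 539.3 and qualify on 375.2. Extract their counterparts at 553.3 and 361.2, plus 585.3, to look for the Adda variants. Verify on your column that [Dha7]MC-LR, another source of 539.3, is separated. Finally, check that 539.3 and 375.2 give matching concentrations in the scum extract.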